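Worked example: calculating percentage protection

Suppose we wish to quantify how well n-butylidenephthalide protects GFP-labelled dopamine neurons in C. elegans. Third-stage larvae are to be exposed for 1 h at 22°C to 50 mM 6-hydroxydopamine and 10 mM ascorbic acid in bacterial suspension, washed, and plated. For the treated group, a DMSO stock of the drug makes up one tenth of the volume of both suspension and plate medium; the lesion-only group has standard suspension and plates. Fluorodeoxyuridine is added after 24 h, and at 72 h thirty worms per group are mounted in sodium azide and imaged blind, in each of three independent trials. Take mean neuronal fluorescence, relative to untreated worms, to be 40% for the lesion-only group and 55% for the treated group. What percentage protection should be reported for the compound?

The usual calculation asks what fraction of the lost signal was preserved. The lesion removes 60 percentage points and the treated group retains 15 of them, giving (55 − 40)/(100 − 40) = 25%. To credit that to the compound, though, the drug must be the only meaningful difference between the groups.

Here, a stock in neat DMSO making up one tenth of the volume gives 10% DMSO, about 1.4 M, while the lesion-only group gets none. That is roughly a 28-fold molar excess over the 6-hydroxydopamine. DMSO scavenges hydroxyl radicals and alters permeability, and at this level it can suppress feeding, so it could change both uptake and injury during the exposure. It would only need to shift fluorescence by 15 points to explain the whole effect, which is quite plausible. It could also worsen the injury and conceal real protection.

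The worms then spend 72 hours on 10% DMSO, far above the 1% or less normally used. I would expect severe growth impairment and probably substantial death. Any thirty worms you could image would be sick, selected survivors, whose GFP would not be comparable with that of normally developed adults.

So the arithmetic gives 25%, but no percentage protection can be reported for the compound from this design. Repeat it with a more concentrated stock, keeping final DMSO at or below 1% and identical across groups in both suspension and plates. Include unlesioned worms with vehicle and with drug, the latter to check for a direct effect on GFP. Then calculate protection as 100 × (lesion with drug − lesion with vehicle)/(unlesioned with vehicle − lesion with vehicle).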